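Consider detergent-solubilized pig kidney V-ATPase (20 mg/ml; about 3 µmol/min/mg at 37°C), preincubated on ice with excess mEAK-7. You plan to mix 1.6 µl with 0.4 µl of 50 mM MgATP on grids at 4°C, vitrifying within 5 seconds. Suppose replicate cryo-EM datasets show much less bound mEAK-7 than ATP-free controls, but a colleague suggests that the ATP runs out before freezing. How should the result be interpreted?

Your colleague's suggestion can be checked from the numbers. After mixing, you have 16 mg/ml enzyme and 10 mM ATP. At the 37°C activity, hydrolysis would run at 48 mM per minute, consuming 4 mM in five seconds and leaving 6 mM. At 4°C, a rough tenfold slowdown puts consumption near 0.4 mM. Exhaustion would require the cold enzyme to run 2.5 times faster than its stated warm rate, so even severalfold stimulation by mEAK-7 would leave ATP saturating and well above ADP.

The maps report ordered mEAK-7 in the particles you classify, so weaker density could also reflect protein that remains tethered but mobile, or a shift among rotational states. Compare occupancy across all states, and use a binding assay with ATP if you need to establish complete release. The 20% dilution is too small to explain a large loss with mEAK-7 in excess at these concentrations.

If ATP had no effect on the interaction, you would expect similar density in both conditions, whether or not it ran out. Depletion would, if anything, allow rebinding and shrink the difference.

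You should interpret the result as ATP-dependent disruption of mEAK-7 binding under turnover conditions, with roughly 9 mM or more ATP probably remaining at vitrification. The likeliest explanation is that the conformational changes of rotary catalysis dislodge it. An inhibited-enzyme control with the same MgATP would separate that from an effect of nucleotide addition alone, but ATP exhaustion is not a credible objection.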